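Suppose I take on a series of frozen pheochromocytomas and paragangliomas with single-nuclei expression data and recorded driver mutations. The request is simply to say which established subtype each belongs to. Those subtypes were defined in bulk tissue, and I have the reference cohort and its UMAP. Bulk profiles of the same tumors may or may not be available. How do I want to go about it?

A sum over all of a tumor's nuclei includes its stromal and immune nuclei, whose share runs from nearly zero to around three quarters. Usually that sum clusters with the corresponding bulk sample anyway. When normal counts do tug it elsewhere, using neoplastic nuclei alone reunites the two, which I wouldn't have guessed with a whole-tissue reference. Other groups' results are mixed, so I need to see how my own series behaves.

I'll call neoplastic nuclei from markers, verify them with inferred copy number, and build both sums. After quantile-normalizing to the reference, I'll remove from each gene, within each set, its mean difference from the reference coefficients for the samples' genotypes. Then I'll restrict to the embedding's genes, fill gaps from the 15 closest bulk samples, center, and project without refitting.

If paired bulk turns up, I'll keep whichever version better reproduces its subtypes and correlates with it. If it doesn't, I'll accept concordant calls, and flag the rest as uncertain after going through their normal cells and subtype markers.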